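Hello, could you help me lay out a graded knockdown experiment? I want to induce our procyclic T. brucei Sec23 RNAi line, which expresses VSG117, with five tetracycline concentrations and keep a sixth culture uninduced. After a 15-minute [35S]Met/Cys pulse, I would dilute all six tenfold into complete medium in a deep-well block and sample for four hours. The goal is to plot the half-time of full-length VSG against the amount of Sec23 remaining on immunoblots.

The layout is fine, but the chase medium needs cycloheximide. After dilution alone, this line's labeled VSG signal keeps rising for about half an hour. That hides the first part of the full-length loss and inflates the half-times you want to plot. With the drug present from the start, the masking disappears and the curves can be fitted.

Prepare one batch of complete medium that gives a single final concentration in the standard 10–100 µg/mL range. Dispense it into all six wells before labeling, including the well for uninduced cells, and bring the block to 27°C.

Transfer the pulsed cultures together and remove the zero samples immediately. Collect again at 10, 20, 30, 60, 120, 180 and 240 minutes. Immunoprecipitate VSG from pellets and supernatants, and accept your dose once their summed signal shows no early increase.

Then fit each full-length decay and plot its half-time against residual Sec23. Treat all six cultures with cycloheximide in the first experiment, so that tetracycline is the only treatment that differs among them.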